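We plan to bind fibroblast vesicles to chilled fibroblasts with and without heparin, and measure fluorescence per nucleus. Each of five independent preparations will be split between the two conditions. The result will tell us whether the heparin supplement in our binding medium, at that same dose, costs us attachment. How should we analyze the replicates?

Uneven labeling between preparations needn't worry you, since each supplies its own control.

A with-and-without-inhibitor design can mislead when side effects are charged to a particular target, as when guanidine's toxicity to cool-grown yeast is mistaken for a need for the chaperone it inhibits. With vesicles, heparin blockade gets read as attachment through heparan sulfate, whose removal can actually double fibroblast binding. Labs disagree on that, so anyone making such a claim should check by digestion.

But that error needs an attribution, and you're making none. You want the effect of the supplement itself, and every route by which it acts belongs in your answer.

Go ahead and calculate ln(heparin/control) for each preparation. T-test the five values against zero, then exponentiate the mean and its confidence limits to report the fold change.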